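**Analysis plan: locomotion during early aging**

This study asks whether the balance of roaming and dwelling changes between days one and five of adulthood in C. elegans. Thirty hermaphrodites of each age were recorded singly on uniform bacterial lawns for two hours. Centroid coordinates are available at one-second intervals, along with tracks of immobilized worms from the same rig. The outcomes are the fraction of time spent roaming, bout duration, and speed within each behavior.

We will segment tracks with a hidden Markov model whose essential elements are Student's t emissions, a common covariance and a fixed switching penalty. Under Gaussian emissions, a lone aberrant frame can overwhelm its neighbors and fragment a bout, even after log-like transformation.

1. **Derive features.** For consecutive velocities, we will set r = 1 if v₁·v₂ < 0, and otherwise zero. This replaces turning angle, which is noisy in slow worms and largely measures reversals. Acceleration will be |v₂−v₁|/Δt, or |v₂+v₁|/Δt when r = 1. We retain it because it correlates with speed in dwelling but little in roaming.

2. **Rescale.** Speed and acceleration will each become asinh(value/noise), with noise taken from the immobilized worms. Together they form x.

3. **Define emissions.** A state with mean μ, covariance C and reversal probability p will have likelihood proportional to pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/ν)^(−(ν+2)/2), where q = (x−μ)ᵀS⁻¹(x−μ), S = C(ν−2)/ν and ν = 5.

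4. **Set the penalty.** Switching probability will stay at Δt/τ, with τ = 86,400 s. This demands sustained evidence while permitting minute-long bouts, although events of one or two frames will be missed.

5. **Fit.** We will estimate one state, duplicate it with slightly different speeds, and alternate forward-backward with posterior-weighted updates of p, μ and C. Covariance will be pooled at every iteration. After convergence, one unconstrained pass will provide separate covariances and transition rates.

6. **Check.** Evidence for the Gaussian failure is qualitative and comes from one setup, so we will inspect both versions against sample footage. We will also refit time-shuffled features, expecting one dominant state and little switching. Results will be reported for several τ values, including 300 s, because durations can move severalfold.

7. **Compare ages.** Occupancy will be calculated with common state definitions. Individual fits will help show whether older worms roam less or simply roam more slowly.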